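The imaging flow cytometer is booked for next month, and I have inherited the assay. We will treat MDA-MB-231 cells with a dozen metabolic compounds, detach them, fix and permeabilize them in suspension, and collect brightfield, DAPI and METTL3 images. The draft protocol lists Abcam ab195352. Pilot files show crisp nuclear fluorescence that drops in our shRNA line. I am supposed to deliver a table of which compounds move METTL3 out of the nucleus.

I should replace the primary with Proteintech 15073-1-AP and prove that it detects a cytoplasmic shift before running any compounds. The cytometer still depends on antibody binding in fixed cells, where ab195352 largely overlooks cytoplasmic METTL3. An active compound could look inert, or seem merely to reduce nuclear protein. Collecting more events or refining masks cannot supply missing fluorescence, and the shRNA result only vouches for the signal we already see.

First, I will titrate the replacement on control and shRNA cells, looking for the best separation inside both the nuclear and cytoplasmic masks. Otherwise I might score diffuse background as protein.

Next, I need cells that ought to score as a hit. I will try 24 hours in 5 mM aspirin with 3 mM nicotinamide, which can drive METTL3 into the cytoplasm in breast cancer lines.

For each condition, I will also grow a dish for fractionation, then blot total, nuclear and cytoplasmic lysates for METTL3 and compartment markers. That gives the Abcam vial a use, because denaturing westerns reveal both pools with it.

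If we can get a tagged construct that escapes the shRNA, I will express it in the depleted line. Tag and METTL3 staining should move together after our suspension fixation.

When the positive control passes, I will gate focused single cells, define nuclei by DAPI, and take the remaining cell area as cytoplasm. Each cell's score will be its nuclear mean minus nuclear background, divided by its cytoplasmic mean minus cytoplasmic background. My table will carry both corrected means too.

Finally, I will compare directions with the blots, without expecting identical ratios. A clean cytoplasmic band that rises while fluorescence stays level sends me back to the antibody. The supporting evidence is one laboratory's, so I will repeat these checks for each new lot or cell line.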